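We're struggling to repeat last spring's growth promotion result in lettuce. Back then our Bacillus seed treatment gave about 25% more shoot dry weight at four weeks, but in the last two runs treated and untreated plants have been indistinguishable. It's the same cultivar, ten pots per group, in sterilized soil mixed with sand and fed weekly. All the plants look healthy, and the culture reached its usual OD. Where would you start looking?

I'd start with nutrition. Growth promotion often disappears when plants have everything they need, so compare your control dry weights with last spring's. If controls now match the old treated plants, suspect richer conditions. If they're unchanged, suspect the inoculum.

1. The soil or feed may be richer. A new soil batch or harsher sterilization can supply extra nitrogen and phosphorus, so try reduced feeding. Match last spring's light and temperature too.
2. Fewer live cells may be reaching the roots. OD doesn't show viability or spore content, and vegetative cells survive drying poorly. Plate washes from treated seeds at sowing, aiming for roughly 10^6 CFU per seed, and match the original medium and culture age.
3. The culture may have changed. Restart from the earliest freezer stock and check its purity and identity.
4. The controls may be colonized. Plate roots from both groups and use separate saucers.

To separate these in one run, compare treated and untreated plants at full and quarter feed, using the fresh stock and taking those counts. Use 15 to 20 randomized pots per group, since ten can miss a modest effect.

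If colonization is poor, add a drench at sowing. If it's good and even hungry plants don't respond, the original 25% was probably an overestimate or specific to that spring's conditions.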